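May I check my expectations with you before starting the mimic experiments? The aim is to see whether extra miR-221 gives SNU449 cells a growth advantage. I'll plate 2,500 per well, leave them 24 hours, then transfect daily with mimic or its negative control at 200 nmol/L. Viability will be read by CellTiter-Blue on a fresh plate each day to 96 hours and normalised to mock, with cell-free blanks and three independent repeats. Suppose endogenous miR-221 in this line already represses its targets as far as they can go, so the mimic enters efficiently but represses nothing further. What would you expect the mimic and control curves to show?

My first expectation is two overlapping curves. If the targets are already fully repressed and the mimic represses nothing further, it has no way to make the cells grow faster.

What could separate them? CellTiter-Blue measures resazurin reduction, so I do wonder whether a change in metabolism per cell could look like a change in cell number. But the mimic would have to alter metabolism differently from the negative control, and that would need some further repression, which your premise excludes. The general burden of daily transfection with 200 nmol/L RNA might lower the signal, but both groups carry it equally. That leaves no reason for their dye reduction per cell to differ.

So the first expectation holds. Blank-subtracted fluorescence should rise together in both groups through 96 hours, perhaps flattening as the wells fill. Normalised to mock, both should stay near 100%, or dip together if the RNA load is mildly toxic. The mimic-to-control ratio will remain about one across your three repeats, with no growth advantage from extra miR-221.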